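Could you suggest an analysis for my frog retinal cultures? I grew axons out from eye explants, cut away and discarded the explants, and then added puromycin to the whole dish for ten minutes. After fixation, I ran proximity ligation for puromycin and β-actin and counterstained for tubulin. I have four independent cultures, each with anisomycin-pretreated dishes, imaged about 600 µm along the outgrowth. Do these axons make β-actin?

The usual approach is to label the whole dish and compare with an inhibitor control, which can mislead when attached cell bodies contribute axonal signal within minutes. You removed the explants before labelling, however, so that source is gone and the usual comparison is sound.

Count puncta per tubulin-positive area in matched axonal regions, average within each culture and condition, and compare with the paired anisomycin dishes. Provided your antibody is specific, a consistent excess over that background supports β-actin synthesis in the axons.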